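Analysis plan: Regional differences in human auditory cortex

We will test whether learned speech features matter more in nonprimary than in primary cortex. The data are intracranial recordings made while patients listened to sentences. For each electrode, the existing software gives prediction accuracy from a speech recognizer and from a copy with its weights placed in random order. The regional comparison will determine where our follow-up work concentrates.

The existing copy reuses trained weights, and reordering these can erase acoustic information. That loss would count as learning and need not affect both regions equally. We will therefore use default-initialized networks as controls, with several seeds, identical fixed preprocessing, and no trained weights or normalization statistics. Within each region, their early layers must roughly match a regression on the network's input using the same lags. A large shortfall will prompt inspection for saturated or silent units. Only then will we calculate trained minus default-initialized accuracy per electrode and compare regions.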